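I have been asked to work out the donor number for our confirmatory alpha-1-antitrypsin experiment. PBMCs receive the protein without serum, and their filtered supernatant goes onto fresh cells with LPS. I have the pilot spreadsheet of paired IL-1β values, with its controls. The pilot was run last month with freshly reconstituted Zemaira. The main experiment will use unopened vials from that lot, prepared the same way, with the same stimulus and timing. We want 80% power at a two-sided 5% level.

A hasty donor count would be far too optimistic if it carried an effect from thiol-rich Zemaira, purified with reduction, over to thiol-poor Prolastin. Suppression under LPS tracks free Cys232, opposite to the ranking under ATP, so such a switch calls for measuring thiols first. But we are keeping the lot, preparation and stimulus, so our pilot applies directly. I will use the ordinary paired calculation, n ≈ 7.85 × (standard deviation of differences / mean difference)², refine it with the t distribution, and allow extra donors for pilot uncertainty and failed cultures.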